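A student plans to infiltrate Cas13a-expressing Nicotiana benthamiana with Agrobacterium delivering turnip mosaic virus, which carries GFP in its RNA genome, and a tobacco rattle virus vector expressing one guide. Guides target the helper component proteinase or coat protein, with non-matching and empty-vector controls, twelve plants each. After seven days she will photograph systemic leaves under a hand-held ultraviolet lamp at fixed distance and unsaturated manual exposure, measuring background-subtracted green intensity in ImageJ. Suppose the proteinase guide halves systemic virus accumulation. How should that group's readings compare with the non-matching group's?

GFP is encoded in the viral genome and translated as part of the viral polyprotein, so it is made wherever the virus replicates. Cleaving the viral RNA in the proteinase sequence reduces the templates available for both replication and GFP production. Systemic leaves are also away from the infiltration site, so their fluorescence reports virus that has spread and multiplied.

Could the leaves be dimmer without containing less virus? One route would be deletion of the GFP insert. Potyviruses can lose inserts, but this mainly matters over prolonged infection or serial passage, and these are seven-day infections launched from the same clone. Moreover, the guide targets the proteinase sequence, so discarding GFP offers no escape from Cas13a. There is no reason for appreciably more reporter loss in that group.

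The other route would be imaging variation. Distance and exposure are fixed, the pixels are unsaturated, and background is subtracted. Leaf angle and uneven lighting from a hand-held lamp will add scatter, but they affect both groups, and averaging twelve plants reduces that scatter by a factor of roughly three and a half. They are unlikely to mimic or conceal a twofold difference. The non-matching group also carries Cas13a and the rattle virus vector, so any effects of those on fluorescence are shared.

Camera processing and leaf optics mean that green intensity need not be exactly proportional to virus quantity, which affects the precise ratio but leaves the direction unchanged.

The proteinase-guide group should therefore give clearly lower readings than the non-matching group, roughly half as a first estimate, with dimmer or less extensive green patches in the systemic leaves. The non-matching plants should remain about as bright as the empty-vector controls.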